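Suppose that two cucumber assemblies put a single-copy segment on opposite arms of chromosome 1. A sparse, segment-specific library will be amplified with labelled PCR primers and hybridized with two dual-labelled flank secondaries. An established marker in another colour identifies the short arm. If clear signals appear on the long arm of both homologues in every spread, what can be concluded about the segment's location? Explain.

Model answer. The design detects a duplex through only half its accessible sites. Because each strand brings different sites to the target, such designs sacrifice brightness. That applies here: four secondaries, including the reverse complements, would raise the average ceiling from three dyes per strand to five.

For this loss to mislead, however, the conclusion would have to rest on intensity or on failing to see something. Here it rests on the position of a clearly visible signal. The genomic portion of each oligo determines where it binds, and empty flanks cannot move it between arms. Since the segment is single-copy, finding it on both homologues accounts for it fully.

The segment therefore lies on the long arm in this material, supporting the assembly that puts it there. The experiment can be run with two secondaries and reported as it stands.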